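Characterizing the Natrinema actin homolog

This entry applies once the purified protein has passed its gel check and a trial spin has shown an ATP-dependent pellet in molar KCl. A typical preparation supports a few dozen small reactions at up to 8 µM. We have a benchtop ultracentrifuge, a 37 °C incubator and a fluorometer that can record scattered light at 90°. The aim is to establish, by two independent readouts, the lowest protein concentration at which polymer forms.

Step 4 matters most. An actin of this kind can pellet yet show no scattering above background even after hours, so a standard ATP-only titration could waste the preparation.

1. Quantify the stock, using BCA if the protein lacks tryptophan, because A280 is then unreliable.

2. Obtain a reference without crowding agent. Incubate a dilution series with 2.5 mM MgATP for three hours at 37 °C and spin for 30 minutes at about 436,000 × g. Extrapolate pelleted versus total protein to zero pellet. Inactive protein can prevent the supernatant from leveling off, so avoid relying on that fraction.

3. Transfer fresh protein into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP. This lets you control when assembly starts.

4. Test 8 µM protein plus 3 mM MgATP both with and without 17.6% PEG 8000. Crowding can make the polymer detectable, probably by bundling it. Give each condition ADP and no-protein partners, and vary PEG until ATP stands clearly above both. Leave PEG out if the signal is good without it.

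5. Examine the tubes for crystals and note the final salt concentration, because PEG can drive KCl out of solution.

6. Using the chosen mixture, incubate concentrations on both sides of the reference, including several below it, for three hours at 37 °C. Measure at 90° and 315 nm. Repeat some readings later, since the timing and PEG level derive from just one protein.

7. Remove background using blanks with matching PEG. Fit I = b + m·max(0, C − Cc), with total protein C, baseline b and slope m, to obtain the critical concentration Cc.

8. Log both estimates as apparent. They should be close, but crowding can shift Cc. Draw no conclusions about cellular turnover, because PEG bundles can be unusually stable, and skip negative staining, because the salt crystallizes on grids.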